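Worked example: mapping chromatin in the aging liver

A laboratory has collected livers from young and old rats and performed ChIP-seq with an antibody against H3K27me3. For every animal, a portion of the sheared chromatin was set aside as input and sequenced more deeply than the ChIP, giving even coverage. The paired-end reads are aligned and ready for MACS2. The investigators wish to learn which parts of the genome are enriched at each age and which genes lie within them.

The choice of background depends on the shape of the signal. For a transcription factor, binding sites are narrow, and the surrounding 10 kb of ChIP coverage is mostly background. Replacing that estimate with one from a sparse or uneven control can lower the threshold and admit noise, which is why such data are worth calling with and without the control.

H3K27me3, however, is a broad mark, with domains that often span tens of kilobases. The neighborhood of an enriched position contains real signal, so a run without input would measure a domain against itself and could miss it. Gaining regions with a good input is expected here, and these inputs are deep and even. They should be used in the ordinary way.

For each animal, run `macs2 callpeak -t chip.bam -c input.bam -f BAMPE --broad --broad-cutoff 0.1`, setting `-g` to the same rat effective genome size throughout. Paired-end mode takes fragment lengths directly from the read pairs. Remove known artifact regions, check agreement among animals of the same age, and confirm that expected domains, such as the Hox clusters, are present before listing genes.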